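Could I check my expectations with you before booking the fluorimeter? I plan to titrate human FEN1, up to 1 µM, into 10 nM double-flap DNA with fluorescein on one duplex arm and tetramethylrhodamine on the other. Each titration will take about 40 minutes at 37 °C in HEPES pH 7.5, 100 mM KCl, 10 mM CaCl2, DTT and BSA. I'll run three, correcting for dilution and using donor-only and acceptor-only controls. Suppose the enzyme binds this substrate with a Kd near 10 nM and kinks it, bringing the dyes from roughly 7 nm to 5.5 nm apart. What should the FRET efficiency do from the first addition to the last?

The size of the change follows from E = 1/[1 + (r/R0)^6]. Fluorescein and tetramethylrhodamine have a Förster distance of roughly 5 to 5.5 nm. Taking 5.5 nm gives about 0.19 for free DNA and 0.50 for the kinked complex, while 5 nm gives about 0.12 and 0.36. Either change is easy to measure.

For the shape, your DNA concentration equals the Kd, so binding uses up an appreciable share of the early additions and you'll need the quadratic binding equation. Half saturation takes 10 nM free enzyme plus 5 nM bound, or 15 nM in total. The DNA should be about 38% bound at 10 nM enzyme, 81% at 50 nM, 90% at 100 nM and 99% at 1 µM, so put most of your points below 100 nM.

Would the DNA stay intact for 40 minutes at 37 °C with up to a hundredfold excess of nuclease? In magnesium it would be cut within seconds, and you would be measuring products. Calcium, however, supports binding and bending by FEN1 without supporting appreciable hydrolysis. Cutting would require a catalytic metal to occupy the active site, and any trace magnesium from your reagents is competing with 10 mM calcium. Too little should be cleaved to affect the curve.

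The FRET efficiency should therefore rise smoothly from roughly 0.1–0.2, pass its halfway point near 15 nM FEN1, and level off at roughly 0.35–0.5 by a few hundred nanomolar, with almost no further change up to 1 µM.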